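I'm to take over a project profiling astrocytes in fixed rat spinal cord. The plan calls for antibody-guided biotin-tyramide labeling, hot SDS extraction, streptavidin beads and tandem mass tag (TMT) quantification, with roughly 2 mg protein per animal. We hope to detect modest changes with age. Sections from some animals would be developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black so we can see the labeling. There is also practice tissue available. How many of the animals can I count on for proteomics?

I should test one split batch of practice tissue before staining anything I need as a replicate. Large pools of fixed mouse brain can give similar TMT profiles with and without this stain after hot SDS lysis, so writing off stained animals automatically could be wasteful. That agreement isn't established for small amounts of rat cord, where even a slight shift could be confused with my age effect.

I'll biotinylate one batch and divide it into at least four aliquots at my real input. Two or more will get ABC plus Deep Space Black, and two or more will get neither. I'll lyse them identically and measure protein yield. Then I'll load equal protein onto the beads, compare the amounts of peptide released by digestion and finally compare TMT profiles. I need those peptide amounts because normalization can make a sample with poor recovery look ordinary.

If recovery is consistently lower or the profiles move, I'll confine staining to spare sections. If both agree within replicate scatter, I'll stain equally across ages and count every animal.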